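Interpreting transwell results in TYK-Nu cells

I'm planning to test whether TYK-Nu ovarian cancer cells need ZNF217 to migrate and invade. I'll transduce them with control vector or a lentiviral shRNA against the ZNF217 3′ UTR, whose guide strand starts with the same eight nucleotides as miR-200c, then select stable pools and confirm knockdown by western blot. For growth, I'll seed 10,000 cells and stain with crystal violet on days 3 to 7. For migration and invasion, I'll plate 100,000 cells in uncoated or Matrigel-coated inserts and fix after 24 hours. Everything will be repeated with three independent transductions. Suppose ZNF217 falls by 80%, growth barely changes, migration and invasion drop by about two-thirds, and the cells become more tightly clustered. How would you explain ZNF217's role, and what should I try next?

A two-thirds fall in transwell counts could in principle reflect fewer viable cells, but growth barely changes over a week, so that cannot explain a large difference in 24 hours. The similar falls with and without Matrigel suggest a general loss of motility, with no separate invasion defect required.

The harder question is what caused that loss. An shRNA guide loaded into Argonaute also behaves as a microRNA, recognising transcripts mainly through nucleotides 2 to 8. A guide sharing its first eight nucleotides with miR-200c carries that entire seed. If processed as designed, it should repress many miR-200c targets, notably ZEB1 and ZEB2, whose 3′ UTRs contain multiple sites for it. Lowering these factors releases E-cadherin and other epithelial genes, making cells cluster and migrate less, often with little effect on growth. This matches the proposed result closely, and a stably expressed hairpin that achieves 80% knockdown is likely to be abundant enough to produce it.

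None of the planned controls separates the two explanations. The western blot confirms ZNF217 loss without showing that it caused the phenotype, the control vector lacks the seed, and three transductions reproduce the same seed effect. ZNF217 may also promote motility, so even a shift towards epithelial markers would be ambiguous.

These results would therefore not establish a role for ZNF217, and miR-200c mimicry is the likeliest explanation for much of the change. The best next step is to replace this hairpin with two having unrelated seeds outside the miR-200 family, or to use CRISPR interference. For the existing hairpin, express the ZNF217 coding sequence without its 3′ UTR, include a seed-matched control that leaves ZNF217 intact, and measure ZEB1 and E-cadherin. Rescue and reproduction with independent reagents would support a requirement for ZNF217. Failure to rescue, with the seed control reproducing the clustering, would identify an off-target effect.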